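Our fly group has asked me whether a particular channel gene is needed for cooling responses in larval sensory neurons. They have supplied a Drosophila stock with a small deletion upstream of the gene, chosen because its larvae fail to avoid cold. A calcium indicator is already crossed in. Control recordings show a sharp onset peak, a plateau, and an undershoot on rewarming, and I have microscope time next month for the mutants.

Failed avoidance does not tell me that this upstream deletion removes the channel from these neurons, so a surviving signal could still depend on it. I will image a confirmed coding null alongside it and wild type. I will calculate (F − F0)/F0 separately for the peak, plateau, and undershoot, using a preceding reference window for each, because one overall number could conceal a lost phase. I do not know whether the null weakens our indicator's driver, so I will keep dim larvae, measure brightness, match control exposures, and confirm that normal responses would be detectable.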